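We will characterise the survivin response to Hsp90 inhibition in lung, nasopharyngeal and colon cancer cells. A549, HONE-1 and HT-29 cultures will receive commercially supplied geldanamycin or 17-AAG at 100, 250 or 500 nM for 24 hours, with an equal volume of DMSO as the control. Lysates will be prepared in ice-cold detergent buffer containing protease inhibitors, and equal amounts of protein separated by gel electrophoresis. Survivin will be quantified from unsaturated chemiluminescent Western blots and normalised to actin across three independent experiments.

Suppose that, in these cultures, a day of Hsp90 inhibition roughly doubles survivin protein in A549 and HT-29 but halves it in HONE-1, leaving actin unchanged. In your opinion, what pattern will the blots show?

Your survivin signal begins with the inhibitor reaching Hsp90, so it is fair to ask whether the preparations will work. These compounds can deteriorate with light and poor storage, but 100 to 500 nM is a normally active range. Both commercial stocks would need to have lost most of their potency, which is unlikely, and inactive drug would give flat bands rather than opposite responses between lines.

Survivin could next be left behind at harvest, because it is abundant in mitotic cells, which detach easily, or in the pellet after detergent lysis. To hide a doubling, you would have to lose about half the survivin selectively from treated samples. That is unlikely with ordinary harvesting of this largely extractable protein, and collecting floating cells covers the main route. After that, protease inhibitors protect it, transfer losses affect neighbouring lanes similarly, and unchanged actin provides a valid denominator.

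I expect the survivin band at about 16.5 kDa to be stronger in treated A549 and HT-29, at roughly twice each line's DMSO value after normalisation, and weaker in HONE-1, at roughly half. Actin should stay even. Both drugs should act in the same direction within each line, although the response need not grow steadily with dose.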